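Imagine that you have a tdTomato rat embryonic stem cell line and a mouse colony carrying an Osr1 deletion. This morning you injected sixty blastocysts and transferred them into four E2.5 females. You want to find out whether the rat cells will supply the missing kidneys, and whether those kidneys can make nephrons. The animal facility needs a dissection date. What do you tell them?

Most people would wait until birth, or at least E14.5, to get a bigger kidney. But rat cells colonise mouse kidneys poorly, and rescue takes something like 30–40% rat cells, measured in the tail. Embryos carrying that much seem to die by about E14.5, probably from heart defects. Wait, and you lose the very embryos you wanted. Even E14.5 gives you no margin.

So book E13.5, eleven days from today. Your host is a good choice, because Osr1 loss vacates both the nephron progenitors and the ureteric bud. For each embryo, write down whether it is alive, count its kidneys and genotype the host. You cannot genotype by eye, since non-null chimeras sometimes lack kidneys too.

Next, dissociate the tail and measure the percentage of red cells by flow cytometry. Lung will not do, because it does not track the kidney. Check that tail does in your non-null littermates, where rescue has not enriched the donor cells.

Now plot kidney number against tail percentage, genotype by genotype. Your threshold lies between the lowest null with kidneys and the highest null without. Divide rescued nulls by live null chimeras, separately above and below it. If none reached about 30–40%, an absence of kidneys leaves your question open.

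What about nephrons? Let them form in a dish. Grow some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL. Use others for species-specific RT-qPCR, because red tissue hides unlabelled host cells. Relative to mouse Gapdh, mouse Six2 and Ret should be much lower than in non-null chimeras, while stromal Foxd1 remains.

Treat my numbers as approximate, because the evidence is thin, and test them against your own plot. And remember that none of this shows that the kidney works.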